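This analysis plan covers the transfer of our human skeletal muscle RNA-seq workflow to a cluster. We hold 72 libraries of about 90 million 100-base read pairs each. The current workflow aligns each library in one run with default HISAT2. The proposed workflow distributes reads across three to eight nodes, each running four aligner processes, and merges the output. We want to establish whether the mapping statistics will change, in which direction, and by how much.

A read's HISAT2 alignments depend on the splice sites that its process has learned from earlier reads. Those sites appear to create additional placements more often than they settle ties. Although less junction evidence might suggest more ambiguity, we therefore predict that divided runs will report some multimapped reads as unique.

We anticipate a rise of one or two percent in unique reads, a fall of around a tenth in secondary alignments, and a small fall in total alignments. Alignment rate should rise by less than a tenth of a percentage point, so it cannot establish equivalence. These expectations have a narrow basis and the mechanism is unconfirmed. We will check them as follows.

1. We will count independent processes. Our layouts give 12 to 32 per library.
2. We will align one representative library unsplit, in 12 chunks and in 32 chunks, holding the version, index and options fixed. Both extremes are needed because the shifts grow much more slowly than the process count.
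3. We will calculate 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments, our primary outcomes.
4. We will match unique reads across runs by name and mate, count those with a different chromosome or position, and compare mismatch rates. We expect fewer than one in a hundred to move, and mismatches to rise slightly.
5. We will investigate reversed or much larger shifts before migrating, bearing in mind that depth, read length and junction annotation may affect them.
6. We will adopt one chunking scheme for all 72 libraries, favoring a few multithreaded processes, such as one per processor socket.

A gain in unique reads will be reported as a processing effect. It will not be taken as improved accuracy, since the true origins of the reads are unknown.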